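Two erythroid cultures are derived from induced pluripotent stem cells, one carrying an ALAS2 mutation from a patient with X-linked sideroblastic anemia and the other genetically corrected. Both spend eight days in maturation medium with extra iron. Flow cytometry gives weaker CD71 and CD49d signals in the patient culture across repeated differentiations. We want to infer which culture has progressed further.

A surface marker's intensity reflects both a cell's stage and any other effect of its condition. For each marker, write:

Observed difference = −k × Δs + b.

Here Δs is the mutant's lead in maturity, k is the normal decline per stage, and b is the shift unrelated to stage. The usual reading assumes b = 0. Under heme deficiency with iron loading, b may be negative enough to lower the signal even when Δs is negative.

Adding CD49d to CD71 adds another equation but also another unknown b, possibly of the same sign. Replication shrinks noise and leaves b intact. Evidence on these shifts is sparse and provides no value to subtract.

We must therefore estimate Δs separately, by blind cytospin staging of nuclear condensation and size. Since morphology also errs, bypass ALAS2 with 1 mM 5-aminolevulinic acid during differentiation and restage. Increased heme and mature forms, with fewer ring sideroblasts, support a heme-dependent lag.

Finally, equal fluorescence need not mean equal stage. Control downstream assays with corrected cells harvested earlier, when they look no more mature than the mutant.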